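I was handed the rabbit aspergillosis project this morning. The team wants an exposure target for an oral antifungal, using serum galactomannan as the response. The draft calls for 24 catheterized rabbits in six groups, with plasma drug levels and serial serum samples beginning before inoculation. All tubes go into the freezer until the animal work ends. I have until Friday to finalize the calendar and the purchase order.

I need the index to reflect infection, so each rabbit has to start low. That isn't guaranteed, since some uninfected rabbits run persistently high. They would look like nonresponders and probably push my target upward. Could I subtract their starting values? That won't reliably work, because a nearly saturated assay hides change. Could I drop them afterward? With four per group, I could easily be left with two.

So the main calendar change is that I read baselines while replacement is still possible. I'll book one assay during acclimatization, before catheters go in, and another within a day before inoculation. Randomization waits for that second result. I'll write down the cutoff in advance, starting at 0.5 and checking it against our uninfected stock. Positives get a fresh bleed, persistent positives get replaced, and I'll test feed, bedding, fluids, and antibiotics if any turn up.

The order follows from N/(1 − p). With N at 24 and a provisional failure fraction p of a third, I'd screen 36 on average. That fraction rests on very little, the cause is unknown, and screening itself is untested. I'll assay a first shipment before buying many extras.

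The freezer is fine for blinded samples taken before dosing, every one to two days, and at euthanasia. New positivity after inoculation won't disqualify a rabbit. If one with a positive baseline slips through, I'll keep its drug levels, exclude its index values blind to treatment, and tabulate exclusions by group.

A linked pharmacokinetic-pharmacodynamic model will give me individual exposure X, final index, and area under the index curve. I'll fit each response as E = E0 − Emax × X^H/(X50^H + X^H), estimating untreated response E0, maximal reduction Emax, half-maximal exposure X50, and slope H. I need dose fractionation to choose the exposure measure, and a licensed comparator at human exposures to anchor the target.

Before signing off, I'll check that controls rose from low values, compare flat, high curves with baselines and lungs, and refit with the exclusions put back.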